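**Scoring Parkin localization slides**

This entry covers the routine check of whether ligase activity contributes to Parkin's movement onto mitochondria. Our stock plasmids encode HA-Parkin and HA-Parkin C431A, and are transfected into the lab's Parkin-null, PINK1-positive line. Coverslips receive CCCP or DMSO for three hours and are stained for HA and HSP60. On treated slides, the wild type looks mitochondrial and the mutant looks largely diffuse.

Most people would compare the two directly, which is correct here.

1. Note the tag. Self-associating tags such as GST or Ash let inactive Parkin accumulate on phospho-ubiquitin without ubiquitination feedback. HA does not self-associate, so no extra constructs are needed.
2. Score over 100 cells per condition in each of three experiments, including DMSO wells to establish the baseline.
3. Read poor mutant recruitment as showing that efficient translocation needs catalysis, because C431A cannot deposit the ubiquitin that PINK1 converts into additional docking sites.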